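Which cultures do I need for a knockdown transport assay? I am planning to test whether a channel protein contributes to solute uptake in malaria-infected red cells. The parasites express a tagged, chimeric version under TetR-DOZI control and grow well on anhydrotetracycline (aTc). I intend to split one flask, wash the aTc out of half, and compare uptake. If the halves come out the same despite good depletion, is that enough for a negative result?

Run four cultures: your line with and without 2 μM aTc, and its unmodified parent with and without the same dose. A Plasmodium falciparum line built this way can transport poorly even on aTc. Yours may be fine, but good growth does not establish that, and two halves of one flask share any defect the line has.

Match the stages and measure absolute activity in at least three independent trials. For sorbitol lysis, use 280 mM sorbitol without inhibitor and take 1 divided by the half-time. Check whether aTc alters the parent, and adjust the dose or correct for it if so. Then compare each engineered arm with the parent before comparing the two arms.

If the +aTc arm matches the parent within a margin you chose beforehand, use it as your reference. If both arms are equally low, the cause remains open, since incomplete rescue, the altered protein or the clone itself could be responsible. In that case, report an impaired line with no detectable further effect of depletion, and do not call the protein dispensable.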